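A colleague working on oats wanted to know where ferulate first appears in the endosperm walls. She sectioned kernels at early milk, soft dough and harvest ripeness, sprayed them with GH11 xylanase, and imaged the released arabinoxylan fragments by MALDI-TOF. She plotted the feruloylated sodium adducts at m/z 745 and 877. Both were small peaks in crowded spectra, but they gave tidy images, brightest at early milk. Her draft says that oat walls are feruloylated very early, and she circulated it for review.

The early milk images may mostly show acetylation. Young wheat arabinoxylan is heavily acetylated, and although that evidence is narrow, oats need checking. She should look for ladders spaced by 42 Da and assign them with this formula:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Singly acetylated oligomers fall at 743 and 875. Their M+2 isotopes, about a tenth as intense, land roughly 0.01 Da from her targets and can swamp them. Separation takes resolving power near 70,000. If the ladders are absent at every stage, her digest is adequate. Otherwise, I recommend this repeat.

1. Digest with GH11 xylanase plus an acetylxylan esterase, such as a CE6 enzyme. This is the decisive change, because it removes the interfering molecules. Verify on a feruloylated standard that it spares ferulate. Alkali would strip both esters.
2. Preferably treat all three stages alike, since deacetylation enlarges the unmodified oligomer pool and may improve xylanase access. Give neighboring sections xylanase alone to locate acetylation. Include lichenase only if oat β-glucan is also of interest.
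3. Desalt the enzymes into water and mist them on, starting near 5 U/mL xylanase at 0.3 µL/mm². Incubate for three hours at 40 °C in saturated humidity. Raise the esterase dose on early milk tissue until the ladders disappear.
4. Spray every section with the same amount of xyloglucan heptasaccharide, because young tissue can respond far more strongly. Apply DHB with equimolar dimethylaniline as the matrix.
5. Confirm that 743 and 875 are gone and that 745 and 877 survive. Where a parent lingers, subtract its predicted M+2 intensity and regard small remainders as uncertain.
6. Compare stages by their feruloylated-to-nonferuloylated signal ratios, which are only relative because the classes ionize differently.

Her claim about early feruloylation should wait for those images.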